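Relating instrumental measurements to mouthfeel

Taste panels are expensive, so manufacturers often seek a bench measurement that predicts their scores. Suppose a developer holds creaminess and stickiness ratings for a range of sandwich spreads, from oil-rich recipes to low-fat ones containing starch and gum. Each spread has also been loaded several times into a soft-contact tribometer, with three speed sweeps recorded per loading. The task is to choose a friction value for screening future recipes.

The predictors must be built correctly before any correlation is calculated. A spread changes as it is warmed and sheared, so each sweep describes a different state of the material. Thickened low-fat spreads can lose proportionally more friction than rich ones. Deleting the opening sweep and averaging the remainder can therefore remove much of the contrast between recipes.

Build a separate predictor table for every sweep, including the first. For each spread and speed, add the friction coefficients from that sweep across fresh loadings and divide by the number of loadings. All loadings must share the same temperature, load and timing.

Next, correlate each sensory attribute with friction at every speed, table by table, and plot the coefficients against log speed. Keep the later tables too, because an attribute may follow the worked spread more closely than the intact one.

No sweep is established as the best model of the mouth, and the strongest of many correlations will tend to look too good. Fix the chosen sweep and speed, then test that predictor on new spreads before screening with it.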